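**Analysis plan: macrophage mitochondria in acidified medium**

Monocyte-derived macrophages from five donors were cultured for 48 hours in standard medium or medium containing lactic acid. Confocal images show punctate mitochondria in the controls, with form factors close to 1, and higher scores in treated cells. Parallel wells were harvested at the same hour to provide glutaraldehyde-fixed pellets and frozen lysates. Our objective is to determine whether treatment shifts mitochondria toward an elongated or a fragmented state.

**Rationale.** The controls are punctate and sit near the lower limit of form factor, defined as perimeter²/(4π × area). From there, division can raise the score. A circle with a small bud and a rod three times longer than wide both give about 1.5. Size will therefore determine our conclusion.

**Primary outcome.** We will examine the pellets by transmission electron microscopy and record maximum Feret diameter, the greatest distance across a profile. We will begin with 100–150 mitochondria per condition, spread across donors. Because sections cut organelles at arbitrary angles, we will compare full distributions alongside donor means.

**Supporting checks.** We will review high-scoring confocal objects for tubules, buds, dumbbells and clusters. Mitochondria within autophagic vacuoles and reduced citrate synthase activity would make associated mitophagy more plausible.

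**Decision rule.** Smaller profiles will be reported as consistent with fragmentation, despite the higher form factor. Longer profiles with continuous tubules will support elongation. If size is inconclusive, we will report only reduced circularity.

**Limitation.** Budding will remain an inference unless we follow it by live imaging.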